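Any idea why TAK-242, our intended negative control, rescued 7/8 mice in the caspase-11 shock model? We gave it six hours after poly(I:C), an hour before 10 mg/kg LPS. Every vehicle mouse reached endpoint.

Most likely 10 mg/kg LPS is too low to kill without TLR4. Poly(I:C) bypasses the need for TLR4 to induce caspase-11, but death at moderate doses can still require both, since TLR4 drives TNF and pro-IL-1β. A TLR4 blocker can then pass as a caspase-11 inhibitor, even with good priming.

Pilot doses around 25 mg/kg ultrapure LPS in PBS in primed wild types, Tlr4 knockouts and Casp11 knockouts, since the threshold may shift with colony and lot. Choose the lowest dose at which Tlr4 knockouts reliably reach humane endpoints, and confirm that Casp11 knockouts keep an advantage. Their protection may be modest, but don't lower the dose to widen it. Follow mice beyond 48 hours, because losing TLR4 delays death. If no dose meets both conditions, survival can't isolate caspase-11 in your colony.

Marginal priming could contribute, so before the pilot, blot spleen and lung for caspase-11 seven hours after poly(I:C) alone, alongside naive tissue. If induction is weak, check the poly(I:C) dose, size class and annealing. The usual dose is 10 mg/kg intraperitoneally, and your seven-hour interval is reasonable.

Less likely is an off-target or formulation effect, so confirm that the vehicle matched exactly and that TAK-242 was near the commonly used 3 mg/kg. If Tlr4 knockouts succumb on vehicle and TAK-242 rescues them, the drug is acting off target.

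For now, use vehicle as your negative control and Casp11 or Gsdmd knockouts as the benchmark for protection. TAK-242 may still delay death at the higher dose, so check that candidate inhibitors also protect Tlr4 knockouts.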